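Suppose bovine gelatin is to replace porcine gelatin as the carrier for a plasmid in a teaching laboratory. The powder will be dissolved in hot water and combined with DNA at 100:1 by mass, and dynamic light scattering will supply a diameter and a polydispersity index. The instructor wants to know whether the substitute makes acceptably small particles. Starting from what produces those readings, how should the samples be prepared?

The natural first attempt is to add DNA to the freshly melted gelatin and treat the resulting diameter as a property of the material. Trace that number back, however. The instrument measures a diffusion coefficient D and calculates d = kT/(3πηD), where k is Boltzmann's constant, T is the absolute measurement temperature and η is viscosity. This accounts for conditions in the cuvette, but contains no term for the temperature at which the particles formed.

That earlier temperature matters. Porcine type A gelatin and plasmid, at 100:1 in water, form particles over twice as large and much less uniform when mixed at 55 °C than at 37 °C or room temperature. A large reading can therefore reflect preparation as well as material.

It follows that mixing temperature must be controlled at the bench. Whether bovine gelatin shares the penalty is unsettled, but assuming so costs only a wait. Dissolve it at 55 °C, cool it to 37 °C, add plasmid at 37 °C, vortex at top speed for 1 minute, and size those samples at 25 °C.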